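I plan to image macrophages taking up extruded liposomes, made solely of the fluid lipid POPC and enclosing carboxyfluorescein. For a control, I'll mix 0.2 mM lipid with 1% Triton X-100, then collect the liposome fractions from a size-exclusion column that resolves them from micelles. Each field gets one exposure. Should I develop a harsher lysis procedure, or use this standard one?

**Best answer:** Bleaching is the usual worry with fluorescein dyes, but single exposures make it minor.

More relevant is your reliance on a destructive step to abolish a signal. That fails when something detectable outlasts the step, much as sequenceable DNA, for unknown reasons, comes through alkaline extraction. With ultracentrifuged extracellular vesicles, brief Triton before CFSE labeling and size exclusion can leave cells almost as bright as untreated material does, perhaps through resistant vesicles or stained protein aggregates.

Your sample can supply neither. It contains no protein, its dye is merely enclosed, and fluid POPC dissolves readily in Triton. At about 16 mM, the detergent outnumbers lipid roughly eightyfold.

Use the standard procedure. The bilayers will dissolve, and the released dye will elute well after your fractions. Collect the same fractions from both samples, dose equal volumes, and expect the control near background.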